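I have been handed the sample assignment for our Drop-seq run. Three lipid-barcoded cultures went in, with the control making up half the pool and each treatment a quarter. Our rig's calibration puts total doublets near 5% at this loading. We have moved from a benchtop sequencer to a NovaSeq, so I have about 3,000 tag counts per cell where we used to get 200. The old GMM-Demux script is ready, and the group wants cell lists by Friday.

I need a target that ignores tag counts: 5% × (1 − 0.5² − 0.25² − 0.25²) gives about 3% detectable doublets. The script's good history doesn't reassure me, because greater depth can push GMM-Demux into calling real singlets doublets. We're far beyond the 100 counts usually needed, so I'll use demux_tags. The effect isn't established for our rig, so I'll also run both callers on thinned reads and watch for a climb past 3%. Finally, I'll check for scarce doublets and surplus unassigned cells. With hashSolo or permissive hashedDrops I'd risk the former, and with default hashedDrops the latter.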